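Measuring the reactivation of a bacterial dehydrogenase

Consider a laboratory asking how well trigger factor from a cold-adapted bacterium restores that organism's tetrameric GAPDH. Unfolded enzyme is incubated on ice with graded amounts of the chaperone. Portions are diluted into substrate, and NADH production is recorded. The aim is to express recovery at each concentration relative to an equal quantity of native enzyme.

Follow each reaction until well after it stops accelerating, which may take tens of minutes. Fit the steepest sustained linear segment, divide its slope by the corresponding native slope after blank-correcting both, and multiply by 100.

The wait matters because chaperone-bound subunits can be essentially folded yet inactive, and continued rebinding postpones their assembly. Initial rates consequently overlook more recoverable enzyme at each higher chaperone concentration. For an untested species, check this explanation by confirming that the lag lengthens with added chaperone and remains much shorter than refolding from denaturant.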